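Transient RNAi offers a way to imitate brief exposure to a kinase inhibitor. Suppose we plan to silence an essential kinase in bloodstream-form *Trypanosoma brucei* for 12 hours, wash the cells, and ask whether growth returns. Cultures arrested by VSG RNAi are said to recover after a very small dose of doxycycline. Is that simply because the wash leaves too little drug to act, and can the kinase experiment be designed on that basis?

The recovery is real. In one VSG RNAi line, 300 pg/ml doxycycline produces maximal arrest, and cultures regrow after a 12-hour pulse and a wash. Tetracycline achieves similar arrest at about 2 ng/ml, with poorer consistency. The conventional 1 µg/ml is thus a 500-fold excess.

Reduced carryover is the most plausible explanation, but it is an inference. Regrowth at a low dose does not itself show that a higher dose, or tetracycline, would do worse. The practical concern is that any inducer persisting after the wash could lengthen the intended exposure and make a briefly inhibited kinase seem a better drug target than it is.

The VSG values provide an initial estimate, to be tested in the kinase line as follows.

1. Prepare cultures with 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline, and one with the conventional tetracycline dose.
2. After 12 hours, wash half of each and resuspend it without inducer.
3. Count both halves for at least three days. Select the lowest dose that keeps the unwashed half fully arrested.
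4. Follow kinase mRNA in the washed half. Allow for a lag, since after VSG knockdown growth takes about a day to return and mRNA up to about two and a half days.
5. At washout, plate tenfold dilutions beside washed, uninduced cells. VSG knockdown leaves about 30-fold fewer clone-forming cells, perhaps through injury from the knockdown itself.
6. Challenge recovered cultures with 1 µg/ml tetracycline. Renewed arrest is good evidence against resistant mutants.

Regrowth is most readily read as arrested cells dividing again, although a few incompletely arrested cells would produce a similar curve. For the kinase, use the titrated pulse, report the clone-forming fraction alongside the growth curve, and credit a short exposure with lasting arrest only when induction is confirmed to have ended.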